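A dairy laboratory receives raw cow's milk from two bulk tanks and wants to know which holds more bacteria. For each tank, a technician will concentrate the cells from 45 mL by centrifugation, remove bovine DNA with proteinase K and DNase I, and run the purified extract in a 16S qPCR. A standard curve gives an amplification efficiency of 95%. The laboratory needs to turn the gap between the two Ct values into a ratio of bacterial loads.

Let a sample contain N bacterial 16S copies, of which a fraction f reaches the reaction as amplifiable template. With efficiency E, the threshold T is reached when T = fN(1 + E)^Ct. Equating this for tanks A and B gives

N_A/N_B = (f_B/f_A) × (1 + E)^(Ct_B − Ct_A).

Ct therefore compares loads only when f and E match, and scarce bacteria call for a large f.

Spinning untreated milk clots casein around the cells, probably hindering proteinase K during host depletion. Briefly treating that clot with EDTA looks chemically sufficient, yet leaves Ct nearly two cycles later than treating the milk first. Since 1.95² ≈ 3.8, identical tanks could appear three- to fourfold apart.

It follows that both samples need EDTA before centrifugation. Add 3 mL of 0.5 M stock (pH 8.0) and 2 mL TE to 45 mL, giving 500 × 3/50 = 30 mM, and confirm that neither pellet clots.

The penalty's size rests on limited evidence and may reflect recovery, amplification or both. Check it on split aliquots, diluting the templates to expose inhibition.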